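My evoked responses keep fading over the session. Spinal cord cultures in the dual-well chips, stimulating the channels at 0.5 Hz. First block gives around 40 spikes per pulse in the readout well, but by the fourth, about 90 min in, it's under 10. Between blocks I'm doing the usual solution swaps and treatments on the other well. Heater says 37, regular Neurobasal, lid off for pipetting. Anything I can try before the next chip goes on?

My best bet is that the medium is drifting. Neurobasal needs CO2 and turns alkaline in room air, while an open well at 37 °C also evaporates quickly. Check the last chip's readout medium now: a purple-pink color indicates high pH, and osmolality will reveal evaporation.

I'd tackle these in order:

1. Stabilize the medium with humidified 5% CO2, or use HEPES saline at pH 7.3 to 7.4. Match its osmolality to your culture medium, since Neurobasal is well below standard salines. Allow 20 minutes to settle, and cover between additions.

2. Limit treatments crossing the channels. Keep the readout well's level about 2 mm higher, including during swaps, and use gentle, prewarmed partial exchanges. If you silence the other well with TTX, it may still block the channel axons while spontaneous readout firing looks normal. In that case try CPP and CNQX (50 µM each), which spare conduction, and check that they quiet that well.

3. Slow stimulation to 0.05 to 0.1 Hz, because 0.5 Hz can depress network responses. Recovery after ten minutes of rest points to this cause.

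Run the next chip with these changes and vehicle swaps only for the full 90 minutes, recording two minutes of spontaneous activity before each block. If it holds up, reintroduce treatments. Fading that returns then suggests leakage or a real contribution from the treated well.

If evoked responses still fade with vehicle while spontaneous firing holds, try another stimulating electrode and check its impedance. If both fade, measure the liquid's actual temperature, which can differ from the heater reading by several degrees.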